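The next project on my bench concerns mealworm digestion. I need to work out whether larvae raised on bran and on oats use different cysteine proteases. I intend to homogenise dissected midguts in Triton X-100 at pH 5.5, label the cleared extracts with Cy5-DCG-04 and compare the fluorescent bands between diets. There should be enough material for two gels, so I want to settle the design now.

First I'll put the probe through an hour in 10 mM NaOH and 10% DMSO, using 1 µl of 1 mM stock, 8 µl of water and 1 µl of 100 mM NaOH.

My reason comes from Plasmodium falciparum. In Triton extracts of its ring stage, the untreated ethyl ester lights up a number of proteins, few of them active cysteine proteases, and this step cuts down the unwanted labelling. Whether it does the same for a protease-rich insect gut is unsettled. Still, simple dilution could leave me attributing irrelevant bands to diet, so treated probe is my starting point.

Gel one will test that choice. I'll run both probe preparations, each on extract with and without 30 min in 10 µM ALLN. All portions will get 1 µM probe for 1 h at room temperature, and all lanes equal protein. I want the ALLN-sensitive bands to survive treatment and the resistant ones to fade. If the ester is clean already, I can drop the NaOH. Otherwise, with that check passed, gel two will use treated probe, and I'll compare diets on ALLN-sensitive bands alone.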